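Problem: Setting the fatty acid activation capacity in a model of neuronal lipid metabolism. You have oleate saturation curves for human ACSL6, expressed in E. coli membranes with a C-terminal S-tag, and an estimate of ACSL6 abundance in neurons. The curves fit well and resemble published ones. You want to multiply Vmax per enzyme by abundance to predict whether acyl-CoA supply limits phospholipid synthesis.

Scaling up the fitted Vmax is customary, but it assumes native activity. A short C-terminal tag can leave ACSL6 working yet about tenfold slower than an N-terminally tagged version, creating a false bottleneck in your model. Published values from C-terminal fusions may share that error.

Remeasure with an N-terminal His tag and a stop codon directly after the last native residue. Evidence is thin and differs between laboratories, so check both constructs against untagged enzyme, dividing background-subtracted rates by ACSL6 amount. Model with the untagged values if they disagree, and never simply multiply by ten.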